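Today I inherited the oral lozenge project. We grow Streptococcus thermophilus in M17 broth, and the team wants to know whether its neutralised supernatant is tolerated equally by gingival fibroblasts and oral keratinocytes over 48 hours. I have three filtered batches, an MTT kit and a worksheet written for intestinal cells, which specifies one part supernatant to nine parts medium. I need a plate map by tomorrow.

The routine choice would be to keep 10% and normalise to 10% M17, but if the broth alone flattens either cell type, that ratio becomes mostly noise. I know that MRS can halve the MTT signal at about 3% in BEAS-2B, yet needs roughly tenfold more in H69 cholangiocytes. I have no equivalent figures for M17 or oral cells, so I must check for myself.

My map will pair uninoculated, pH-matched M17 with supernatant in twofold steps from 4% to 0.0625%, with spare columns reaching towards 40%. I will use our real seeding densities and the full 48 hours, because tolerance can shrink with time.

After subtracting blanks, I will express everything as a percentage of untreated cells. The highest M17 dose leaving both cell types at about 90% or better caps the comparison. Within that range, supernatant viability divided by broth viability estimates what the bacteria add. I will show both curves, and claim no added toxicity where they overlap. The worksheet dose is usable only if it passes this check.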